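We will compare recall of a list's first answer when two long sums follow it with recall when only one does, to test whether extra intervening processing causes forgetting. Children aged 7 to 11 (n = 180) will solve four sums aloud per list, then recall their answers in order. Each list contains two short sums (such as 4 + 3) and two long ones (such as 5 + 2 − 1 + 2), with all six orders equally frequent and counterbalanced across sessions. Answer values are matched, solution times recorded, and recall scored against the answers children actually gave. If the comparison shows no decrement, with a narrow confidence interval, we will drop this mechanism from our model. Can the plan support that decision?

For a null result to count against the mechanism, the long sums must add processing, and the comparison must isolate that addition. Your solution times will establish the first point. Matching answer values deals with some numbers being easier to remember, and scoring against the children's own answers keeps arithmetic errors from being counted as forgetting. Requiring a narrow interval also protects you from mistaking imprecision for absence.

That leaves the question of which lists enter each condition. Writing S for short and L for long, the first answer is followed by two long sums in SSLL, SLSL and SLLS. It is followed by only one in LSSL, LSLS and LLSS. Because every list contains two of each, the answer facing more subsequent processing always comes from a short sum, while the answer facing less always comes from a long one. Counterbalancing the orders cannot separate these factors.

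This matters if producing an answer affects how well it is remembered, and there is good reason to think it could. A child solving 5 + 2 − 1 + 2 passes through 7 and 6 before reaching 8, leaving extra operands and running totals to compete at recall. A child solving 4 + 3 has fewer competitors and may even reconstruct the answer by remembering the sum. Answers to short sums could therefore start with an advantage that the extra processing then erodes. A five-point advantage and a five-point loss, for example, would produce a precise zero even though your mechanism was operating. The bias could also run the other way if greater effort strengthens memory. Adjusting for solution times would not tell you which had happened, and later list positions bring in differences in the preceding sums.

So the plan cannot support dropping the mechanism as it stands. Relax the rule of two short and two long sums, and cross the first sum's length with whether one or two of the remaining three are long. Then base your decision on comparisons between lists that begin with the same type of sum.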